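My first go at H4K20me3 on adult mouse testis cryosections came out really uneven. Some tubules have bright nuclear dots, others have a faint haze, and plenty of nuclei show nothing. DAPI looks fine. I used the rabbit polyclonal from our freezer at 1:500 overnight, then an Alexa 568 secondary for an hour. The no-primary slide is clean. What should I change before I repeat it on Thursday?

I would add antigen retrieval, but some of this unevenness is probably real. Neighbouring tubules are at different stages of the seminiferous cycle, H4K20me3 changes as germ cells develop, and late spermatids have replaced most of their histones.

Before Thursday, compare your existing slide with its DAPI channel. The mark should sit on DAPI-dense heterochromatin. If tubules at the same stage match across the section, that suggests biology. If the same cell type varies with position, or somatic chromocentres are blank throughout, suspect these causes, in order:

1. The epitope may be masked. For PFA-fixed tissue, heat in 10 mM citrate, pH 6, at 95°C for 10 to 15 minutes and cool for 30. Use charged slides, dried for an hour beforehand, so the sections stay on.
2. Permeabilisation or coverage may be patchy. Give 0.5% Triton for 15 minutes, block for an hour, and keep the primary under Parafilm in a level, humid box.
3. Fixation may be uneven, particularly if the rim and centre differ. Retrieval can help overfixed areas, but an underfixed centre needs new tissue. Nick the tunica and fix in 4% PFA overnight at 4°C.
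4. The antibody may be weak or cross-reactive, which your clean no-primary slide cannot exclude. Spin it before use and try a fresh aliquot if there is one.

On Thursday, run adjacent sections with and without retrieval, each at 1:200 and 1:500, plus a no-primary control, and image them at identical settings. Add fluorescent peanut agglutinin, in a channel other than 568, to label acrosomes and make staging much easier. A mouse liver section or fixed fibroblasts would be a useful positive control.

If retrieval evens out matching cells, keep it. If the differences persist but follow stage, your stain is working and you should score by stage and cell type. If even the control is hazy, switch to a validated monoclonal.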